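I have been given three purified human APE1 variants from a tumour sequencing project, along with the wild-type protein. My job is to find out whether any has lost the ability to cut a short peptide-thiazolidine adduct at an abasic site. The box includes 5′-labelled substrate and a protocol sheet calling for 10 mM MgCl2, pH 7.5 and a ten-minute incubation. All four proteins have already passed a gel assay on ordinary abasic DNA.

I cannot detect a loss of function unless the wild type works, and in the buffer on this sheet it will barely touch the adduct, even at micromolar concentration. All four proteins would look equally dead.

I will run that buffer beside one at pH 6.8 with 0.1 mM MgCl2. The magnesium is what I most need to get right, so I must check how much EDTA each protein stock brings along. Unequal carryover could pass for a defective variant.

Wild type should saturate at around 20 nM and still need tens of minutes. I have no grounds to assume the same plateau for the variants, so each gets a titration from 0.1 to about 600 nM at 30°C, sampled over 40 minutes and longer if sluggish. I will compare slopes of the log fraction of adduct remaining, with enzyme-free and 10 mM EDTA reactions as baselines.

Since all four cut ordinary abasic DNA, any reverted substrate will give a convincing 5′ product. I therefore need a 3′-labelled batch too, and will credit a variant with incision only if I also see the slower, peptide-bearing downstream fragment. Each verdict will name its buffer.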